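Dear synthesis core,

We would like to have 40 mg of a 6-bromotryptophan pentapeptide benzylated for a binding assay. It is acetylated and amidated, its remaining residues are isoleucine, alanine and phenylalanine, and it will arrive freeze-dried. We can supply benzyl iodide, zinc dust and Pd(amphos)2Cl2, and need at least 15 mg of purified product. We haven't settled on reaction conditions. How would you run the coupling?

Thank you for the details. With both ends capped and no polar side chains, this is a substrate that we can't count on dissolving. A catalyst in solution works mainly on what is dissolved alongside it, so a reactant left as powder couples slowly, and competing chemistry probably takes a larger share.

Here the customary solvent would be DMF, in which hydrophobic pentapeptides can dissolve poorly, stall and exchange their bromine for hydrogen. Any peptide that does so can never be coupled, and you could fall well short of 15 mg.

We therefore suggest 3:2 DMF/DMSO. DMSO dissolves such peptides and the coupling tolerates it, but a DMF-rich blend gives better yields than DMSO alone. Experience with these blends is narrow, so we will check dissolution at working concentration and pilot a small portion.

We will dissolve the peptide in the anhydrous blend and degas it with argon for 30 minutes. To 4.4 equivalents of activated, dried zinc and 10 mol% catalyst, we will add solvent, about six equivalents of benzyl iodide and then the peptide. After 24–48 hours of vigorous stirring under argon at 40 °C, we will look for 80–90% product and less than 10% debromination before committing the rest.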